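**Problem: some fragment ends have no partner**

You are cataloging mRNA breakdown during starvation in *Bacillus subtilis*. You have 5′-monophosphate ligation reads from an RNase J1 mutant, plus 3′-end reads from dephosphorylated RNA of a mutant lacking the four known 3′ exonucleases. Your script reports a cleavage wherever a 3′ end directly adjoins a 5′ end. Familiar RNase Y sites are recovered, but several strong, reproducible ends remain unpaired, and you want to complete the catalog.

Most people first lower the peak threshold or sequence deeper. That rarely helps if the missing partner carries a 5′-hydroxyl, as EndoA and glmS ribozyme products do, because it cannot be ligated. In RNase J1 mutants, an unidentified activity shortens these products by two nucleotides, leaving a monophosphate. The signal lies just beyond where your script looks.

**Fix:** For each unpaired 3′ end at position n, look for a 5′ peak at n + 3, counting along the transcript, with little or nothing at n + 1. Tentatively assign the cut between n and n + 1. Inspect peaks at n + 5 and beyond as possible further trimming products. Keep the exact-adjacency rule for RNases Y and III.

**Confirm:** Kinase treatment before ligation, or end-enriched sequencing with cDNA circularization, should reveal n + 1. Look for EndoA's recognition motif, and check that deleting EndoA removes both 5′ ends at those sites after normalizing to local RNA abundance.

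**Caution:** For other sources of hydroxyl ends, this shift is only an inference, so confirm each directly.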